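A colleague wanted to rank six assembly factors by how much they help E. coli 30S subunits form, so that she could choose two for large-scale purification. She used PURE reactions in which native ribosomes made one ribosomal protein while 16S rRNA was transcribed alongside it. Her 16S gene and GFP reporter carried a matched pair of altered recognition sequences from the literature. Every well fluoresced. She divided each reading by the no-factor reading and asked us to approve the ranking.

The ranking has to wait until she knows which subunits made the GFP. Native ribosomes can read a supposedly orthogonal Shine–Dalgarno (SD) sequence. Results are mixed between labs, from undetectable leak to roughly a tenth of normal expression, so she must measure her own. New subunits are weak, and leak could dominate her readings and flatten the differences between factors.

She should run her reporter and a normal-SD reporter with native and engineered subunits separately, including a blank without 16S. Leak is native output from her reporter divided by native output from the normal one. Discrimination is engineered output divided by native output, both from her reporter.

If leak is low and discrimination high, the pair can stay. Otherwise, she can try complementing both the standard strong SD and the 16S anti-SD, preserving antiparallel pairing and start-codon spacing, and supplying purified bS1. This can bring leak to background, around 2%, but needs the same test. It does not matter that these subunits also read other messages.

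Once omitting the 16S template gives background, she can rank the factors.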